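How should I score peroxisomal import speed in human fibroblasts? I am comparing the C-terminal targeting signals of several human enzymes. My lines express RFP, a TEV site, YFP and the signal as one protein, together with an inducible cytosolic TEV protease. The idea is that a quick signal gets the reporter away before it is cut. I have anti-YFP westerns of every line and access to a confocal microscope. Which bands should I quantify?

RFP that is cut off in the cytosol remains there, while RFP cut off inside a peroxisome remains in the peroxisome. Its location therefore tells you whether import or cleavage came first, which no band can do reliably.

Counting full-length protein assumes that imported reporter is safe. However, peroxisomes accept folded cargo with binding partners attached, so TEV probably travels in on its substrate and goes on cutting. Successful imports then appear in the cleaved band, and even a tenfold gap between signals can vanish. This explanation has not been shown directly. You can check whether your blots lose information by comparing them with the following measurement.

1. Set up several protease induction levels, ideally with a CFP fusion so that you can match expression between lines. Grow all lines alike.
2. Confirm that RFP is punctate without protease, since a cytosolic pool would mean incomplete or saturated import. A reporter lacking a signal should be diffuse.
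3. Image live cells by confocal microscopy with a 100× objective, identical settings and no saturated pixels.
4. Mark peroxisomes using YFP, which retains the signal after cleavage.
5. Subtract background and calculate B, the mean RFP brightness in peroxisomes divided by that in the cytosol.
6. Estimate v, the peroxisomal share of cell volume, as mean peroxisome volume times number per unit cell volume. Do not borrow a yeast value.
7. Calculate the fraction imported before cleavage as f = Bv/(Bv + 1 − v). Brightness reflects concentration, so tiny bright spots may hold little of the total.
8. Compare signals at one protease level that leaves RFP measurable in both compartments. A larger f means faster import.

The fractions are approximate because peroxisomes are near the diffraction limit and the formula counts everything else as cytosol. The order holds regardless of v, provided your lines share it.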